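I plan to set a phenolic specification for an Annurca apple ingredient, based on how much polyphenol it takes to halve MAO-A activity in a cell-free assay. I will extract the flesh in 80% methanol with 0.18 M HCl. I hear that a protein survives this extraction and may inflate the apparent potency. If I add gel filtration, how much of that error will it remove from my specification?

Dividing crude activity by phenolic content credits polyphenols with everything, yet this extract retains thaumatin-like protein, whose fraction inhibits MAO-A at low micromolar concentrations. The protein is the likely inhibitor, though accompanying polyphenols could be responsible. Gel filtration can give you pools without detectable protein, but the protein's share of total activity is unknown, so I cannot predict the correction.

Run a Coomassie gel beside a known protein amount, separate on Superdex 75, and confirm that the band disappears. Assay one batch before and after, side by side, accounting for phenolic recovery. Base your specification on the recombined polyphenol pools.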